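A plant physiologist feeding labelled carbon dioxide to maize would naturally assume that all the malate that becomes labelled is working in photosynthesis. Yet the final level can overstate that pool, probably because other pools slowly take up label too. A signal with several sources can be perfectly reproducible and still too high.

**Exercise**

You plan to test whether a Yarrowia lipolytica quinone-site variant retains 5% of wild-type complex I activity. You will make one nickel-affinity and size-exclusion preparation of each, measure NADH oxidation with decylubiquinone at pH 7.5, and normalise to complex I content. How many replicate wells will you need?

**Solution**

The rate pools every reaction that uses the substrate, and replication only sharpens that sum. Complex I corresponds to the photosynthetic malate. The other pools correspond to NDH2, an alternative NADH dehydrogenase known to co-purify variably through both steps. It can make an inactive variant appear active and piericidin-resistant, so extra wells could lend confidence to a false 5%.

No number suffices until the donor is changed. Use 200 µM deamino-NADH, which NDH2 essentially cannot use. Run pilot wells with and without 1 µM piericidin A, taking inhibited wild type as the baseline. Choose enough replicates to resolve 5% above that baseline, given the scatter, and include independent preparations. Normalise only if the variant clearly exceeds it, because dividing background by a low content manufactures residual activity.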